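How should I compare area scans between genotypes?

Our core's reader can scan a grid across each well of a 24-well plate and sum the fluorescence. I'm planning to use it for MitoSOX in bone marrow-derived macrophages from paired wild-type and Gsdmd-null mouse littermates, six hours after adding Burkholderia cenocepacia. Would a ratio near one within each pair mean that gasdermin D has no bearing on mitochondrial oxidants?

No, it would not. A summed scan is still a whole-well measurement, and pairing littermates leaves an important imbalance in place: infected wild-type macrophages burst more often. The genotypes read about the same in ordinary medium, yet wild type comes out ahead when glycine brings its lysis down to roughly the null level.

Split each animal's cells into two sets, each containing infected and uninfected wells. Give one set 5 mM glycine from an hour before infection through the rest of the experiment, and leave the other without it. Reserve some wells for complete detergent lysis.

Just before staining, draw off medium for a lactate dehydrogenase assay. Subtract the uninfected value from both the sample and the fully lysed value, divide the first result by the second, and multiply by 100. Confirm that this percentage is similar between littermates in the glycine set.

Then scan everything with identical settings and express the totals relative to untreated cells. Publish two genotype ratios, one labeled as glycine-protected and one as unprotected, with the corresponding lysis values beside each.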